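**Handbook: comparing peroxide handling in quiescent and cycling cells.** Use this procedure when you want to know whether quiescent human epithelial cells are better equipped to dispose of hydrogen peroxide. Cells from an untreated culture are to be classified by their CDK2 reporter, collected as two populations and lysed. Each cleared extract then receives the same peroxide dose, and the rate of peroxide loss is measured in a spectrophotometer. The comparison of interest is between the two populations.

The usual approach is to label cells once, apply the stressor and compare the groups. Its flaw appears when living epithelial cells are stressed: many cycling cells rapidly become quiescent, and the labels stop describing them. In this procedure, peroxide is added only after lysis. An extract cannot enter quiescence, so the original labels hold and the usual comparison is correct.

1. **Collect similar numbers of quiescent and cycling cells from the same culture.** A shared source keeps medium and passage history matched.
2. **Wash in cold phosphate-buffered saline.** Medium components such as pyruvate react with peroxide and would add to the apparent activity.
3. **Lyse both populations on ice in the same buffer, then centrifuge.** Cold preserves the enzymes, and clearing removes debris that scatters ultraviolet light.
4. **Measure protein and dilute the extracts to the same concentration.** The populations can differ in cell size, so equal cell numbers need not supply equal material.
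5. **Prepare fresh 10 mM hydrogen peroxide in 50 mM phosphate buffer at pH 7.0, and bring it to 25 °C.** The rate depends on substrate concentration and temperature, so all samples need the same conditions.
6. **Add extract in a quartz cuvette and follow absorbance at 240 nm for one minute.** Peroxide absorbs at this wavelength, and its breakdown, mainly by catalase, lowers the signal. Use the initial linear portion.
7. **Subtract the slope of a blank containing lysis buffer in place of extract.** This removes drift and any loss unrelated to the sample.
8. **Divide the corrected rate by the amount of protein added.** This puts both extracts on the same scale.
9. **Repeat with at least three independent cultures.** Repeated cuvettes from one extract measure only technical variation.

Report the quiescent-to-cycling ratio of peroxide removal rates, paired by culture, using the labels assigned at collection.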